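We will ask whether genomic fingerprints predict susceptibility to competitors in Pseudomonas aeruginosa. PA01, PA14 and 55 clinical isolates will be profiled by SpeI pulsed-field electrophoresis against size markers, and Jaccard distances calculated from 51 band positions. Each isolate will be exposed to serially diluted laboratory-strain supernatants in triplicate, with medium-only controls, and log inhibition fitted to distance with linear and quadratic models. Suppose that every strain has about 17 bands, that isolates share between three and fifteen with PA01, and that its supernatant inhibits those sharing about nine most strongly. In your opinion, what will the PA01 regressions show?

It helps to convert shared bands into distances first. Two strains with 17 bands each and s in common have a Jaccard distance of 1 − s/(34 − s). Fifteen shared bands gives about 0.21, nine gives 0.64 and three gives 0.90. Your most strongly inhibited isolates therefore lie well inside the sampled range, with less susceptible ones on both sides.

Could that shape be a product of choosing Jaccard? Another index would have to reorder the isolates substantially to move the peak to one end. With nearly constant band counts and 51 fixed positions, however, Jaccard, Dice and simple matching are all essentially monotonic functions of the number shared. Dice distance, for example, would run from 0.12 to 0.82 with the peak at 0.47. The index changes the symmetry of the curve and its coefficients, but the maximum stays interior.

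SpeI bands are also a coarse measure of relatedness, since unrelated fragments can comigrate and a single insertion can shift a band. That mainly blurs the ordering of distant isolates, and would be more likely to flatten a hump than to create one.

I expect the PA01 regressions to show a hump, with the quadratic model fitting better than the linear one and having a negative squared term. The fitted maximum should fall at a Jaccard distance of roughly 0.6. The straight line should explain little, perhaps sloping slightly upwards because the peak lies beyond the middle of the range, although its sign will depend on where most isolates fall. This would be consistent with close relatives sharing immunity to PA01's pyocins and distant ones more often lacking suitable receptors, though the regression itself would establish only that susceptibility is greatest at intermediate distance.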